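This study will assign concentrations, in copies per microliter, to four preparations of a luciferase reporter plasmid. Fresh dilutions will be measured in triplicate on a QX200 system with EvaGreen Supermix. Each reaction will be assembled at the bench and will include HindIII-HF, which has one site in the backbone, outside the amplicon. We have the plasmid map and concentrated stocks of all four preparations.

Counts arise from droplets whose templates amplify, so supercoiled plasmid, which can amplify poorly, may be undercounted. Limited evidence indicates that HindIII-HF barely cuts in this mix at room temperature. We will therefore first incubate 22 µL reactions (1× supermix, 5.5 U enzyme, about 140 ng plasmid) for 15 minutes at room temperature or 37 °C, then compare them on a gel with uncut plasmid and a digest in the enzyme's own buffer. We will analyze only wells prepared, before droplet generation, under a condition that reproduces the control's linear band.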